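# Meloxicam in drinking water for mice

For several days of analgesia, it is common to add meloxicam to the water, confirm intake by weighing bottles, and expect steady, well-tolerated exposure. Reaching the target intake does not deliver this. At about 20 mg/kg/day, plasma levels are within or above the estimated therapeutic range in the morning, but fall below it by late in the light phase.

Meloxicam's half-life after injection is about 2.3 hours, and mice drink somewhat more than half their dose in darkness. Together, these are the likely reason for the swing. The therapeutic range, roughly 400–900 ng/mL, is borrowed from dogs and cats, and whether pain relief lapses during the troughs isn't established.

Five days on this regimen also produces patchy, mild to moderate inflammation of the stomach and small intestine in both sexes. Clinical illness occurs mainly in females. Even with supportive fluids, expect about a quarter of them to lose 10–20% of their weight, and roughly one in ten to reach humane endpoints with severe intestinal lesions and peritonitis.

This holds for healthy adult C57BL/6J mice on sweetened water. Safety at lower doses, in other strains or after surgery isn't established. Water dosing remains reasonable for drugs that give stable levels and are well tolerated.

## What to do

1. Check any regimen already in use. Weigh mice daily. After day one, measure plasma drug in a few of each sex at the ends of the dark and light phases. Low evening levels or marked weight loss call for a change, whatever the cause. Stable weight doesn't rule out gut injury.

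2. If you need multi-day dosing in water, try a drug with steadier levels, such as carprofen, first. Its advantage for pain control isn't established, so repeat the check, then confirm pain relief and gut safety.

3. For short-term meloxicam use, a single 5 mg/kg subcutaneous injection keeps levels within or above the estimated range for up to six hours. Expect briefly reduced grip and some weight loss. This dose can fail to control pain after vasectomy or laparotomy, so don't rely on it alone there. Watch procedure-specific pain signs and give rescue analgesia if pain breaks through.

Do not simply replace medicated water with repeated meloxicam injections. At 10–20 mg/kg they can cause stomach ulcers or death, and safe, continuous coverage from lower doses isn't established.

If you need hours of coverage for mild pain, start with one injection and confirm relief. If you need days, move away from meloxicam in water and validate another drug, starting with carprofen.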